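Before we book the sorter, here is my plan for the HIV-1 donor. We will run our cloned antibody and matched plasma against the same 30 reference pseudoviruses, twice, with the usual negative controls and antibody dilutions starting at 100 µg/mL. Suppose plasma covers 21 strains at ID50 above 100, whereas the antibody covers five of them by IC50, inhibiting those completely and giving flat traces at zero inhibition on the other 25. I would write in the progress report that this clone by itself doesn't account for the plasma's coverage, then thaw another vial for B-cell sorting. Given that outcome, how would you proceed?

The proposed claim is modest, since it says only that one antibody does not explain the plasma's coverage. With 21 strains against five, sixteen remain unexplained, so the issue is whether an artefact could create a gap that large.

The antibody's breadth could be undercounted if it neutralized only a fraction of each virus population. Some HIV antibodies, particularly those sensitive to glycan heterogeneity, plateau below 50% inhibition and never yield an IC50 despite recognizing the strain. That would leave partial curves, however, and these traces are flat at zero. Insufficient concentration is also unlikely. Plasma contains roughly 10 mg/mL IgG, so a hundredfold dilution holds about 100 µg/mL in total, of which any one clone is a small part. The antibody has therefore been tested well above its plausible contribution. Complete inhibition of five strains shows that the preparation is functional, and although a change of subclass during cloning can shift potency, it is unlikely to erase all activity against sixteen strains.

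The plasma's breadth could instead be inflated by antiretroviral drugs or toxicity. The usual negative controls include a pseudovirus bearing an unrelated envelope, such as MLV, which would expose either problem. Assuming that control is clean, the activity is very probably specific to the HIV envelope. A few titres near 100 might change category between runs, but hardly enough to close the gap.

The remaining coverage most likely comes from other antibodies, whether separate lineages or broader relatives of this clone, and the proposed wording allows for both. The statement can go into the report with high confidence. Book the sorter and thaw the vial as planned.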